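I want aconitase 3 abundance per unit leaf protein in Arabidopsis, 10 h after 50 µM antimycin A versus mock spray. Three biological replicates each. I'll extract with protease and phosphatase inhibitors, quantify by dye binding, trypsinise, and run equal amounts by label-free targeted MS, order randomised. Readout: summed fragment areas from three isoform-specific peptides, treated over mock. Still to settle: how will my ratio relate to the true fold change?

Label-free quantification relies on the samples having similar bulk composition, so that equal measured protein gives comparable digestion and ionisation. Leaf extracts are dominated by Rubisco and contain pigments and phenolics, so a stress that changed these could shift every peptide signal together. To mimic a twofold induction, however, it would take a twofold error in effective loading or response. Ten hours after antimycin A, leaves that remain intact should have much the same bulk protein as mock leaves, and I would roughly expect loading and signal differences of 10–20%. The shared matrix largely cancels in the ratio, and randomisation keeps drift from tracking treatment. Any real change in total protein is also part of the denominator you chose.

The method also assumes that each peptide represents the same fraction of its parent protein in both conditions. Aconitase 3 can be phosphorylated, including at Ser91, and is susceptible to oxidation, so stress could move some signal into modified forms that you are not monitoring. The effect is limited by site occupancy and by that peptide's share of the sum. For example, losing 20% of a peptide that supplies a third of the signal lowers the total by only about 7%. Loss of the iron-sulfur cluster would affect activity without itself changing the tryptic peptides.

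Your ratio should therefore approximate the true fold change per unit leaf protein, with no large systematic bias in either direction. A change of around twofold should be clear, whereas one of 10–20% will be hard to resolve. Choose peptides from the mature protein that avoid Ser91 and, where possible, methionine, and check that all three give similar ratios. A few peptides from stable proteins would confirm comparable loading. Report the result as total aconitase 3 abundance, which need not track its activity.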